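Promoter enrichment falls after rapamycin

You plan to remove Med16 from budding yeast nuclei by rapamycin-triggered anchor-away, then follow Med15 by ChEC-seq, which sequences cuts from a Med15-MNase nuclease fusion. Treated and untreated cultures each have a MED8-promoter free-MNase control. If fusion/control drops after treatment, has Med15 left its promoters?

Compare treated and untreated controls first, using counts per million in your scored windows. Med16 deletion raises this control's signal in budding yeast. Should anchor-away do so too, which remains uncertain, division could exaggerate the drop.

Confirm steady fusion levels by western blot. If the control is also steady, keep fusion/control. If it alone moves, additionally try each library's log2(upstream/gene-end signal) in 500 bp windows, provided gene ends stay unbound and equally accessible. Report gene-set losses that both calculations show, and send disputed sites for chromatin immunoprecipitation.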